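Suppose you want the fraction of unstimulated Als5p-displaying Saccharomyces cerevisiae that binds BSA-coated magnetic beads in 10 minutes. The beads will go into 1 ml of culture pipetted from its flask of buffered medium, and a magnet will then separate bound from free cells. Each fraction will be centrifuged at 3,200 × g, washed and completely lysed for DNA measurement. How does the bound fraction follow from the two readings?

Divide bound DNA by total DNA. If each cell yields an average amount d, the bound and free readings B and U represent B/d and U/d cells. The factor d cancels, leaving f = B/(B + U).

Pelleting these cells before they meet the beads raises initial adhesion about 1.7-fold, which would inflate B. Here, however, the magnet sorts the cells before any spin. Later stickiness or clumping cannot move DNA between tubes. Centrifuge both fractions as planned and report B/(B + U) as the unstimulated bound fraction.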